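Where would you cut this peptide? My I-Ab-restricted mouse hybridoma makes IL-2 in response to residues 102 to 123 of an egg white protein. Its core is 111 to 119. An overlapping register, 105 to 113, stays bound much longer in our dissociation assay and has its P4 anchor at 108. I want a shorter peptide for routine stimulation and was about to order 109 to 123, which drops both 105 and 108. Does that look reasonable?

Order 107 to 123, keeping the flank and core native. The default start is your P1 minus four. That already removes the other register's P1 at 105, so don't cut further to get rid of 108.

Your proposed start is P-2. It preserves the usual backbone hydrogen bonds, but 107 and 108 may help your own register, possibly by stabilizing binding. Without them you could need several times more peptide and still reach a lower plateau. Glycines are unlikely to replace them fully. Nor does the other register's long lifetime prove that it suppresses your response.

This default rests mainly on one epitope and one allele, so check yours. Run the parent beside peptides starting at 107, 108 and 109, plus the 107 version with glycines at 107 and 108 to distinguish length from side-chain effects. End them all at 123 with matching terminal chemistry. Fit IL-2 = baseline + (maximum − baseline) × dose / (EC50 + dose), and adopt a truncation only if it repeatedly preserves both EC50 and maximum.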